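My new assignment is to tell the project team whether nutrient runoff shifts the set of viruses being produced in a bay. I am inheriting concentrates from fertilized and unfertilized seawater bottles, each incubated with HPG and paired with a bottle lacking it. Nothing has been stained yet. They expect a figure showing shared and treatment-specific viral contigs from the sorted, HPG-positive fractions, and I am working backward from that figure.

These particles sit at the edge of cytometer detection, so a contig could look treatment-specific just because its virions were slightly dimmer in the other bottles. A quick click reaction would invite that mistake.

I will begin with six hours, no oxygen and 0.1 µM AF647-picolyl-azide, which can widen the gap between signal and background without preventing sequencing. That means three filtered-PBS washes on 100 kDa membranes, argon through every solution, and a fresh mix giving 2.5 mM THPTA, 0.5 mM CuSO₄, 25 mM ascorbate and 25 mM aminoguanidine in 250 µL. I will close the tubes with hardly any headspace and leave them in a drawer at room temperature.

Once washed and stained with SYBR Gold, they stay refrigerated and reach the sorter within 12 hours. Time-matched no-HPG samples set the gates. I will lyse and amplify equal particle counts and compare equal read depths.

I cannot assume six hours is best here, so I will first check separation against 30-minute splits, controls included. Small genomes may escape recovery either way.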